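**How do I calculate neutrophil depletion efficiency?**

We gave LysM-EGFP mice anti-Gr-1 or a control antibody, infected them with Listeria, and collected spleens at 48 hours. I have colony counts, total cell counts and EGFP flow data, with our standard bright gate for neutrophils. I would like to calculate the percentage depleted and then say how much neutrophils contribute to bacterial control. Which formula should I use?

Use 100 × (1 − treated count / control count), with absolute neutrophil numbers per spleen. However, your bright gate probably cannot supply those numbers. During established listeriosis, splenic neutrophils and inflammatory monocytes have largely overlapping EGFP histograms, despite separating well at rest. Anti-Gr-1 also recognizes Ly6C and can remove monocytes, so losing green cells could mean losing both types.

Stain a matched cohort for CD11b, Ly6G and Ly6C, including uninfected mice at the same settings. Neutrophils are the CD11b-positive cells with Ly6G and intermediate Ly6C, while monocytes lack Ly6G and have high Ly6C. Overlay their EGFP in undepleted animals. Expect separation without infection and near coincidence with it, although the evidence is sparse enough that you should look for yourself.

Next, apply the formula to each subset. Bound depleting antibody can mask Ly6G, so also look for surviving neutrophils by Ly6C and side scatter.

Credit a change in colony counts to neutrophils only if they fell and monocytes were spared. Your present data support conclusions only about myelomonocytic cells collectively.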